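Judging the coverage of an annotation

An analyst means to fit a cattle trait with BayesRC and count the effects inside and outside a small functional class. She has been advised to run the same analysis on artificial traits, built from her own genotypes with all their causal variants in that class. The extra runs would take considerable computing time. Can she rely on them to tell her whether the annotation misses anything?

She can rely on them for a baseline, but they cannot certify that an annotation is complete. They show how many outside effects her analysis produces when, under the simulated conditions, the true number is zero. That is worth the computing time. In simulated cattle traits the figure ranges from a couple of hundred to a few thousand, and because the reason for this spread is unknown, she cannot borrow a value from elsewhere.

She should generate several traits at her own heritability and sample size, covering plausible numbers and sizes of effects, and leave the fitting settings untouched. Comparing mean counts by class and mixture component then shows whether her real fit stands out. The amount of misplacement is not established for real traits or ungenotyped causal variants, so a count far above baseline indicates possible outside signal. A count near baseline demonstrates neither missing signal nor full coverage.

In either event, she should go on to move progressively more causal variants outside the class, and publish every scenario that reproduces her counts.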